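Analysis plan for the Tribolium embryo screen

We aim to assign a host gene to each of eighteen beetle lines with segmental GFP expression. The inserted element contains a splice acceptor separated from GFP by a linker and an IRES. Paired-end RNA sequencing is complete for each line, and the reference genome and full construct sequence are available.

Fusion reads arise wherever host exons splice into the cassette. A cryptic acceptor near GFP can eliminate the linker and IRES without abolishing fluorescence, defeating searches at the intended junction.

We will therefore query both orientations with GFP's opening coding bases, choosing a length absent from the beetle genome and requiring GFP-matching mates. We will follow hits upstream to where cassette identity stops, remove the cassette bases and map the host segment. Because the generality of such bypass is uncertain, these observed junctions will establish each line's acceptor.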